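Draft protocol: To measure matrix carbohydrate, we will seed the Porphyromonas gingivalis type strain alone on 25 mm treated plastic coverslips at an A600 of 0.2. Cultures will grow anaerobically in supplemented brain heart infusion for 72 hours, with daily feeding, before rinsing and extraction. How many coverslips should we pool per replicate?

Comments: The count depends on the yield from one high, untested setting, and processes pushed beyond their optimum give less. In furnace analysis of fluorine, extra heat can lower the signal, probably by freeing calcium that captures the fluorine.

Here the push comes from the inoculum. Dense seeding can leave P. gingivalis with little or no biofilm, so you might pool nearly bare coverslips and conclude that it makes little matrix. The effect is unquantified and unexplained, so start low and measure before counting.

1. Seed at 0.01 by default, replacing three-quarters of the medium daily.
2. Compare 0.003, 0.01, 0.03, 0.1 and 0.3 across three independent cultures.
3. Choose by crystal violet retained after rinsing, minus a medium-only blank.
4. Set the pool size from the carbohydrate yield at that density.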